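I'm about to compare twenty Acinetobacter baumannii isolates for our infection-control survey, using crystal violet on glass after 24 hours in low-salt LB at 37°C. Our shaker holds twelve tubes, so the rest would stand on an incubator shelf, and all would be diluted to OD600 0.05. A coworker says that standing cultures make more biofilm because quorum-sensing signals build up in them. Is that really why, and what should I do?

That explanation is possible but unproven. Oxygen supply, growth phase or clumping could also be responsible. The effect itself is clear: standing starters give much more biofilm on glass, and adjusting the OD does not remove the difference. Your shelf isolates could therefore look like stronger producers simply through their handling.

Put all twenty on the shelf for 24 hours in LB at 37°C, with identical tubes and volumes. Mix each the same way before sampling, dilute to OD600 0.05, and compare blank-corrected staining across that uniformly prepared set.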